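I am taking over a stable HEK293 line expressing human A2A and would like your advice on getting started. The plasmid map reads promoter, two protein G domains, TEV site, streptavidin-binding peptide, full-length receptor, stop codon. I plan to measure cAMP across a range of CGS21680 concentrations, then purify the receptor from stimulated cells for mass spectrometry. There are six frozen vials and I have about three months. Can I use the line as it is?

Your map places the whole cassette before the receptor, so it is on the N-terminus and the cytoplasmic tail is free. That arrangement gives potent cAMP responses in stable HEK293 cells and appears to signal like untagged A2A. The absence of an added signal peptide is fine as well.

Trouble arises when this bulky cassette follows the tail. In the same cell system, that version needs about 20 to 30 times more CGS21680 for a half-maximal response, despite binding antagonist tightly and reaching a comparable maximum. Your construct gives you no reason to reclone.

1. Thaw a vial, expand the cells and freeze fresh stocks.
2. Run the cAMP concentration series you planned, and use it to select your stimulation dose.
3. Grow a large batch, since two-step purification has low recovery.
4. Stimulate and solubilise the cells, capture the receptor on IgG beads, release it with TEV protease and recapture it on streptavidin.

Leave the tag where it is and spend your three months on the experiment.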